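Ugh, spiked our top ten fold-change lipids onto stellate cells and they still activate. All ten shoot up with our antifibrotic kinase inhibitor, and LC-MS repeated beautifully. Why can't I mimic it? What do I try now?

Most likely those lipids are a consequence of kinase inhibition rather than its mediators. Your LC-MS shows that the rise is real, but quiescent stellate cells store lipid, so anything that keeps them quiescent can raise retinyl esters and triglycerides. The effect could also depend on a lipid that falls, a modest change in a potent one, or no lipid at all.

Delivery is the other suspect, and the quickest to check. Measure washed, spiked cells by LC-MS. If levels fall short of those with inhibitor, use fatty acid-free BSA for fatty acids or liposomes for phospholipids. Try roughly 1, 10 and 50 µM in low serum with matched carrier, starting before activation and refreshing daily.

If they get in and still do nothing, stop buying by fold change. If you can, profile cells and medium early alongside a related inhibitor that enters cells but isn't antifibrotic, and test the exact lipids that only yours changes, up or down. A fall may just be consumption, but could be export, so check the raw medium data for a rise, without an intensity threshold.

You can also extract lipids from inhibitor-treated and vehicle-treated cells and their media, and test each on fresh cells, reading collagen I, alpha-SMA and viability. Your inhibitor may co-extract, so measure it and include a matching drug-only control. Fractionate any active extract on an aminopropyl cartridge and identify what tracks with activity.

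If the extracts are inactive, profile at about 2, 6 and 24 hours and knock down the enzymes behind the earliest changes, with inhibitor present. Losing protection would implicate that pathway. If protection holds, turn to the kinase's substrates with phosphoproteomics.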